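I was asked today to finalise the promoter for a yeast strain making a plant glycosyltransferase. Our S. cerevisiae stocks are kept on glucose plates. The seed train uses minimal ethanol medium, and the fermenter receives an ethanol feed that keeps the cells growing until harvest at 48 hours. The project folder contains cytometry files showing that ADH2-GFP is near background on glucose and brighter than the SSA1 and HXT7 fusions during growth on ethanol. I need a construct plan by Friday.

The natural first move is to take ADH2, since it wins on ethanol. I only need to ask whether the cells in those files resemble the cells that will make our enzyme.

They would not if we ran an unfed glucose batch in minimal medium. Cells that exhaust glucose and then consume their own ethanol can give over tenfold less ADH2 expression, perhaps because protein synthesis is limited by then. For that process I would start with SSA1 for two days or HXT7 for one.

Our cells, though, adapt to ethanol in the seed train and keep growing on an ethanol feed. The glucose plates are many generations behind them, and production involves no glucose exhaustion. The ethanol readings are the relevant ones, so I will go ahead with ADH2.

First, I will summarise the existing files in the usual way. I will calculate N = FL / sqrt(FSC × SSC) from mean fluorescence, forward scatter and side scatter, then report 100 × (N / Nref − 1), with the parallel GFP-free strain supplying Nref. That keeps cell size from passing for promoter strength.

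Second, I will put the glycosyltransferase behind ADH2 and behind the runner-up. Both constructs will use the same terminator and integration site, and I will verify that each is present in a single copy.

Third, I will take both strains and the empty parent through our normal seed train and feed, with pH controlled. I will record biomass and ethanol through to harvest. ADH2 will already be active in the seed flasks, so I will record growth there too.

Finally, I will compare active enzyme per litre at 48 hours, since healthy growth alone would not show that anything was made. If growth and yield meet our target, ADH2 goes into the production strain.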